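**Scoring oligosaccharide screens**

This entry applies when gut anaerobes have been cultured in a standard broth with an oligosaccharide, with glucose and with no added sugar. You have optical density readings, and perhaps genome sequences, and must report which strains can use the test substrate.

1. Withhold negative scores even when glucose controls thrive, because broth can mask use. Clostridia that look negative on 2′-fucosyllactose in Reinforced Clostridial Medium may consume it in yeast-Casitone.
2. For that sugar, inspect any GH95 fucosidase before retesting. Without predicted secretion or a fucosyllactose transporter, the gene does not implicate the broth.
3. Repeat in two media, including yeast-Casitone, each with its own controls. Evidence is limited, so assume neither is best.
4. Assay the remaining substrate chromatographically, because disappearance plus extra growth or fermentation in either medium demonstrates use.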